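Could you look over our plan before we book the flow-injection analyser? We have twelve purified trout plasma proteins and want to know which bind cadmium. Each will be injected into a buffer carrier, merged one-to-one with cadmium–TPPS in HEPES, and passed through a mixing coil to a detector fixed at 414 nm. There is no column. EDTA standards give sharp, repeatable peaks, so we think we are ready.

Your standards contain no protein, so they cannot show whether released dye will be visible in your samples. Proteins can bind metal-free TPPS and displace its band toward the 432 nm cadmium band. Your fixed detector could then miss a true binder completely.

Use SDS to suppress that association, aiming initially for 0.1% after mixing. With equal flows, the reagent needs 0.2% SDS, 4 µM TPPS and 12 µM cadmium sulfate. Buffer both streams with 50 mM HEPES–NaOH at pH 8.0, and let the complex form before the detergent goes in.

Beforehand, borrow a scanning instrument and examine cadmium-free dye with and without protein, in both the presence and absence of SDS. Adopt the lowest detergent level that preserves the 414 nm maximum at your top protein concentration.

On the analyser, check complex stability, inject lysozyme as a negative, and confirm that each protein spiked with EDTA gives a peak.

This adaptation needs validating, and slow or SDS-sensitive binders may go undetected. Follow up positives and consequential negatives by dye-free, detergent-free calorimetry.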